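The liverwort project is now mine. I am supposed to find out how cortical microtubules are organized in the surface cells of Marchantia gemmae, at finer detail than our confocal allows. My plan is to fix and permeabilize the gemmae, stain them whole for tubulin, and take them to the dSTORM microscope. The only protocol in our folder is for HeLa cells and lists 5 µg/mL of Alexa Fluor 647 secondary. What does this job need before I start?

The number I should change is that 5 µg/mL. I would like plenty of label on each filament, but precise positions require bright blinks on a dark field. In whole-mount Arabidopsis roots, extra fluorescent secondary brightens the field and makes localization worse. At 1-10 µg/mL the reconstruction can lack clear microtubules altogether, going by people's hands-on experience rather than a side-by-side test.

Gemmae lie outside what that covers. They are intact plant tissue too, so I will assume the same tendency and treat the root amounts as a starting point. That means leaving the primary at 1.0 µg/mL and varying the secondary, which matters most for precision, from about 0.04 µg/mL. I also need to watch for gaps, because the same experience says that too little label leaves filaments incomplete.

Even in roots, different labs see different things. I will therefore divide one batch of gemmae among 0.04, 0.1 and 5 µg/mL and image them identically. I expect one of the two low doses to do best, and I will run the project with whichever localizes most precisely while keeping filaments whole.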